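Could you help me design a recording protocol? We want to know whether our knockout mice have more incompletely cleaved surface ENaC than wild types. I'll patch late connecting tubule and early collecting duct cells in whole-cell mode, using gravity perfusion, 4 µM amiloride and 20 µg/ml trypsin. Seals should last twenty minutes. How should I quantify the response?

You'll be starting a reaction and leaving it running, so the answer may depend on when you look. Where one process creates a signal and another removes it, patience costs you signal. Bone researchers meet this with mineralized gels implanted under mouse skin: without a bone-inducing factor, the mineral can disappear before a late scan, possibly because growth factors in the gel soon run out.

Your perishable signal is the extra current, which usually peaks 3–5 minutes into trypsin and then decays, probably through channel degradation. Waiting twenty minutes would understate it and could blur the genotype difference. Separately, current in this segment grows slowly on its own, which can pass for activation.

Cycle amiloride off and on every two minutes throughout, checking that your perfusion washes it out fully. In each cycle, take ΔI as the current just before reapplication minus the blocked current. After two baseline cycles, switch both solutions to trypsin at time zero. Calculate ΔI(+3 minutes)/ΔI(−1 minute) for every cell, then subtract the mean of that ratio in separate, mock-exchanged cells of the same genotype.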